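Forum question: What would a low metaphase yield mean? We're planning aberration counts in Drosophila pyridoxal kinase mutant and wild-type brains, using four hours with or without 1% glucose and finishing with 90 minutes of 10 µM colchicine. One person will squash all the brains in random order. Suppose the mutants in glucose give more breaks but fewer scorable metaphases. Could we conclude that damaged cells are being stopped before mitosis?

Best answer: Uneven squashing is the first thing people will suggest, but one operator working in random order makes that an unlikely source of a group difference. The harder issue is that your yield reflects both the biology and the efficiency of capture. When a treatment makes cells harder to capture, their absence from the slide is easily credited to something that happened earlier.

In your case capture means colchicine arrest, and the mutant-plus-glucose combination partly defeats it. About two in five mitotic cells still have spindles, possibly because their microtubules are unusually stable. Your missing metaphases could have entered mitosis and carried on through. The breakage counts would stand, but the claim of a premitotic block would not follow.

Look for anaphases, and stain companion brains for tubulin. Run every group with 1.7 mM tyrosine from the moment incubation begins, as this removes roughly half of the resistance with no detectable shift in breakage. A recovery in yield would point to failed arrest, though a remaining shortfall wouldn't prove your block, since some spindles survive. Don't substitute pyridoxal phosphate. It improves arrest and reduces breaks together, so it cannot separate your two explanations.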